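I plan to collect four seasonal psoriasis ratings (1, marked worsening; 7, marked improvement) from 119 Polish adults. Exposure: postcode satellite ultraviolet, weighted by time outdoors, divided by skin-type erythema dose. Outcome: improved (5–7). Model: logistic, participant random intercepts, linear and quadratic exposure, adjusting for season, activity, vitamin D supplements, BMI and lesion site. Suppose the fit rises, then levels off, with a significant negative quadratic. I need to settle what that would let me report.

A logistic model describes the log-odds of crossing a threshold, here a rating of at least 5. If underlying improvement rises linearly with exposure, with roughly logistic scatter of constant spread, those log-odds are linear wherever the cut falls. The probability flattens as it nears 100%, but the logistic link already allows for that without a quadratic term.

Could collapsing seven categories into two have created the bend? It would take something extra, such as ratings becoming much more variable at high exposure, and nothing in the design points to that. The expected cost of collapsing is lower precision, and in this scenario the curvature is detected despite that loss.

I can therefore report that, after adjustment for season and the other covariates, higher estimated ultraviolet exposure was associated with greater odds of self-reported improvement, with diminishing gains toward the upper end of the observed range. I will give both exposure coefficients with confidence intervals and plot predicted probabilities across that range, describing the result as a nonlinear association with the chance of improving.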